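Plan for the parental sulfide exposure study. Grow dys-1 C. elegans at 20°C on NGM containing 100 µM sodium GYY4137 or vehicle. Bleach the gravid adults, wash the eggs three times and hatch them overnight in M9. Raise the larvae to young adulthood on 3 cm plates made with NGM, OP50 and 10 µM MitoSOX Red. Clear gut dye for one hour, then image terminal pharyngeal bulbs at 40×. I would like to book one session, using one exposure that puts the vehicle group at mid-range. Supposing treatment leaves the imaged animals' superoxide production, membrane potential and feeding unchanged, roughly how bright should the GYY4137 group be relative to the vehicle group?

The animals we image are the offspring of the ones we dose, so we need to ask what could travel from the treated plates to the microscope. Sulfide or its donor could conceivably interfere with an oxidation-sensitive dye if they met. Here, though, the eggs go through bleach, three washes and an overnight hatch, then grow for days without donor. Anything retained inside an embryo would be metabolised or enormously diluted by growth. Direct chemical interference has no convincing route.

Could we carry over an effect on the food? GYY4137 might alter the parents' bacteria, but bleaching destroys those, and both sets of larvae get the same OP50 and dye. Hatching without food also arrests them at L1, removing most of any timing difference between the parental cultures. Imaging at young adulthood then compares like stages.

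MitoSOX brightness depends on delivery as well as oxidation. We would normally worry about how much dye is eaten and how strongly mitochondria accumulate it, but feeding and membrane potential are unchanged by assumption, as is superoxide production. Any permeability peculiarity of dys-1 is shared. An inherited change in mitochondrial content or scavenging remains imaginable, although nothing here gives us reason to predict one or assign it a direction.

That leaves the measurement. Both groups get the same hour of gut clearance, and the terminal bulb can be distinguished from the autofluorescent intestine at 40×. Nonspecific dye oxidation on the plates should contribute equally. With vehicle at mid-range, we have about twofold headroom, which suits ordinary scatter around a similar mean, and a single session avoids day-to-day changes in illumination.

We should expect the GYY4137 group to be about as bright as vehicle, a ratio near 1.0. Under your assumptions, we can be fairly confident of that. Book the one session and use the single exposure as planned.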